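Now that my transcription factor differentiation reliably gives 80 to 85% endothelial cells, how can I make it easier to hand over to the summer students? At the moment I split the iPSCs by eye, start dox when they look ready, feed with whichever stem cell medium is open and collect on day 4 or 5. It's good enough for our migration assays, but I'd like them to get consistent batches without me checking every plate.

Replace each judgment call with a number, and put those numbers on a one-page checklist. Your 80 to 85% is fine for the assay, so the job is mostly to record what you already do. On your next two runs, count the cells you seed and photograph them when they look ready.

Counted seeding will help most. Have the students split at 70 to 80% confluence with Accutase and plate with 10 µM Y-27632, then start dox 24 hours later at your usual concentration. First compare three densities against your own method. If your factor is ETV2 alone, try 100,000, 200,000 and 300,000 cells per cm², aiming for near confluence at dox. Otherwise, bracket your current density. Choose a density with some tolerance on either side, since beginners' counts will wander. If the line dislikes being single cells, keep EDTA passaging and count a dissociated sister well to set the split.

Pick one stem cell medium, whichever you've used most, and reserve a summer's supply along with one lot of matrix. Name the induction medium on the checklist too, since it affects purity. Make single-use dox and growth factor aliquots, and specify feed volumes and times. Fix the harvest day too. Seeding on Thursday means weekend feeds, whereas seeding Monday, inducing Tuesday and collecting Friday gives only three days of dox, so for four days either seed on Sunday or arrange a weekend rota. With ETV2 alone, three days can be enough if you rinse dense wells and induce in plain DMEM/F12 (not Advanced, as insulin lowers purity). You'll harvest fewer cells than you seed and clones may differ, so check purity, yield and migration before switching. Freeze about 20 iPSC vials at one passage and have them rethaw monthly.

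Give them photos of good, sparse and overgrown wells, plus a pass rule, such as at least 75% CD31/CD144 double positive and 85% viable. They log the count, lots, photo and flow result, and fetch you only for a failure. Have each student watch one run, then do one alongside yours.

If they mainly need cells for migration assays, it may be easier still to freeze a large endothelial batch yourself, checking that it migrates normally after thawing. Either way, a vial from one good batch makes a useful reference in every assay.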